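An inhibitor can leave a batch culture's initial growth rate almost unchanged while suppressing its later metabolism. In *Lactococcus lactis* followed by microcalorimetry, uranyl barely affects early growth, but rising doses lower the second peak of metabolic heat flow and move it to lower cumulative heat. Scoring only the exponential growth rate therefore nearly misses the effect.

**What should I do instead?**

Record until heat flow returns near baseline, and plot heat flow against cumulative heat, which tracks biomass formed. Compare later peaks with the control, as well as the initial slope, which gives the early growth rate. This takes a longer run. The plot shows the late effect more clearly than a time plot but hides lag, so keep both.

**Why does the effect appear late?**

Cells may enter a more sensitive metabolic phase. Alternatively, fermentation may acidify the medium and make more uranyl available. Both would give the same curves, so test in the medium that matters to you.

**How do I quantify it?**

For a small inoculum, fit each phase separately, excluding transitions and late tails, with P = r0·H·(H0 − H)/(H0 − H + Hf). Here P is heat flow, H is cumulative heat since inoculation, H0 is extrapolated heat at nutrient exhaustion, r0 is maximal growth rate, and larger Hf means lower apparent nutrient affinity.

Report all three parameters. Fitted maximal rate can rise while affinity falls, cancelling in the initial rate, although this does not show that cells compensate. Fitting is not established as better than simply reporting peak height and position.

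**How do I check my own system?**

Before relying on initial rates for another inhibitor, strain or medium, run vehicle controls and two doses spanning your working range, in triplicate from one inoculum. Subtract cell-free inhibitor blanks and overlay the cumulative-heat plots. If later peaks change beyond replicate scatter and more than the initial slope predicts, report each phase. This detects the effect without explaining it. If curves coincide or differ by one constant factor in heat flow, the initial rate and any lag suffice at those doses in that medium.

**When is the initial rate the right measure?**

The late effect is established for uranyl in one *L. lactis* strain, whereas copper slows that strain from the start. Use the initial rate when all phases slow equally, when the cultures you care about stay dilute and exponential, or when you want a dose that blocks growth outright. Otherwise, compare the whole curve before calling an inhibitor inactive.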